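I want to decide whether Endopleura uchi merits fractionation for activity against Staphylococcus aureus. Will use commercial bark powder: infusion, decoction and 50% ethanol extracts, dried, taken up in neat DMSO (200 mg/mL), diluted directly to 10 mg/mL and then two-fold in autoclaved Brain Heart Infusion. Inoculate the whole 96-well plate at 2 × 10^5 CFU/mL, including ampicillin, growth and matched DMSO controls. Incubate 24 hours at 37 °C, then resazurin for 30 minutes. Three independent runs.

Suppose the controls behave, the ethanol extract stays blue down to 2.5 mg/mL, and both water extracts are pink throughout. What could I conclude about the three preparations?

Resazurin reports chemical reduction, and bark extracts contain both reddish pigments and reducing polyphenols. The water extracts could therefore look pink even where bacteria were inhibited. To mislead, however, they would have to overwhelm the blue dye within 30 minutes. The 50% ethanol extract, probably at least as rich in phenolics, stays blue even at 10 mg/mL, which argues against that. Blue ampicillin wells likewise show that the autoclaved broth is not reducing the dye appreciably. Uninoculated extract wells would confirm this cheaply, but growth is the likelier source of the pink.

The solvent and broth also affect how much extract is available. Neat DMSO may leave salts and polysaccharides from the water extracts undissolved, although it dissolves most plausible small antibacterial constituents well. Broth proteins and peptides can bind tannins and raise their apparent inhibitory concentration. All three preparations face the same medium, so this limits the result to these conditions without readily explaining the ranking.

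DMSO itself reaches 5% in the top well and only 1.25% at the ethanol endpoint. The matched controls grow, as do the water-extract wells at 5%, so solvent does not account for the inhibition.

The supported conclusion is that the ethanol extract inhibits this S. aureus strain with an MIC of about 2.5 mg/mL, while the infusion and decoction have MICs above 10 mg/mL. The ethanol extract is thus the most potent per unit dry mass, and the two water extracts cannot be ranked. Blue wells do not establish killing. An MIC of 2.5 mg/mL is weak for a crude extract, where roughly 0.1–1 mg/mL or less is usually sought, so this bark powder is a low priority for fractionation. If it is pursued, the ethanol extract is the one to use, starting with tannin removal to see whether any activity remains.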